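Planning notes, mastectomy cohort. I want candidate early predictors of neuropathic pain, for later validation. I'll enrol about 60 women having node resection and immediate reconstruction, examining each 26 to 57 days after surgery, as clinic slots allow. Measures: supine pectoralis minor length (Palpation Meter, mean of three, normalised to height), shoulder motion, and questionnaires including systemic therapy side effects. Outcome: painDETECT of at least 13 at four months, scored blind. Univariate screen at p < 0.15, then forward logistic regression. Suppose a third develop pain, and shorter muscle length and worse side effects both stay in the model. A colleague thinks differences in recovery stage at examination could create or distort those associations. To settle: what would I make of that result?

The obvious reading is that shorter pectoralis minor length and worse side effects are candidate predictors of four-month pain.

Recovery stage could undo this if women destined for pain were systematically examined earlier or later, since tightness and side effects can change over that month. But clinic availability sets the date, and pain is scored blind at a common time point. Timing should therefore mostly add noise, which tends to weaken associations and is unlikely to create them.

The obvious reading holds. I would take both forward for validation, treating the odds ratios as provisional, as expected from stepwise selection with about 20 events.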